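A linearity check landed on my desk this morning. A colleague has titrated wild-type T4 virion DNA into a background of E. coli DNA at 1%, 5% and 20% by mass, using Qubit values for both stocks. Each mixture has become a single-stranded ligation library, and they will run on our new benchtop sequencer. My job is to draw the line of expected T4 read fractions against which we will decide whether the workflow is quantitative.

A quick plot with 1%, 5% and 20% as the truth would make a sound workflow seem to enrich T4. Lowering the line to allow for loss of modified DNA would be worse still. T4's glucosylated hydroxymethylcytosines appear to cut the Qubit reading to about a third, so every tube probably received triple the intended mass. Ligation carries much of that through. I would expect severe loss only if we had used multiple displacement amplification.

What I need first is absorbance on both stocks, free of RNA and nucleotides. T4's absorbance-to-Qubit ratio divided by the E. coli ratio gives me k. For a nominal fraction f, the expected share is then kf / (kf + 1 − f). Using 3 until I have measurements, I get about 3%, 14% and 43%, so my line is really a curve.

I will label it approximate, because the factor rests on little replication and a remaining library penalty could pull the points lower. If they disagree badly, I will remake the series by absorbance and compare it with uncorrected fractions.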